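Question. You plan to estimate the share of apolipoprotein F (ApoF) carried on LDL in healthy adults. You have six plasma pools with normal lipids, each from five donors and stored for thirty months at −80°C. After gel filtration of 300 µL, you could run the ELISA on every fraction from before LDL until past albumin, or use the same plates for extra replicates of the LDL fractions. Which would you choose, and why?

Model answer. The samples have spent a long time as mixtures before being separated. Processes too slow to notice in a day can transform a sample over such a span, depleting the starting species and building up another. For example, a normally stable trifluoromethyl group can turn into a carboxylic acid during weeks of crystallisation, so that the crystal contains a different compound.

The starting species here is ApoF attached to LDL. Its share, roughly 12% in fresh normal plasma, would read far too low, and replication would only make that underestimate more precise.

I would assay the full range. At −80°C, ApoF gradually dissociates from LDL and elutes as a new peak at about 96 kDa. Because the 470 kDa HDL-associated pool appears stable, the new peak can be assigned to LDL. I would sum concentration times volume within each peak and check that the three recover about 90% or more of the ApoF loaded. The reconstructed share is the LDL peak plus the 96 kDa peak, divided by all three.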